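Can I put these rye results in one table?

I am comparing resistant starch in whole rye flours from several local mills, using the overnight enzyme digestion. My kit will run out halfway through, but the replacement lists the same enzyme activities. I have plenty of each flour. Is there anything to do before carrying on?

Most people check the kit control and carry on, but that control can hold steady, as can purified starch, while a new pancreatic α-amylase lot doubles wheat wholemeal readings. Whether rye does this is uncertain, so test it before your enzyme runs out.

Assay several flours with both lots over several runs, changing nothing else. For each flour, average ln(new/old) across runs, then exponentiate the mean and its confidence limits. Use one correction only if these factors agree. Otherwise, reassay everything together, and confirm any fold difference with another lot.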